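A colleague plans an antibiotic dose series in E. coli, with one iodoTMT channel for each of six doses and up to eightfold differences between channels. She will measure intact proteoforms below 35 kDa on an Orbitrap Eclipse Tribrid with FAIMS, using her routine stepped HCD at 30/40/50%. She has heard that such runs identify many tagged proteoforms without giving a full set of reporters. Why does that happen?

Most likely, energies that sequence an intact proteoform well are too gentle to free its reporters efficiently. The loss itself is real: her plan will give all six reporters for only about a quarter of cysteine-containing identifications, however accurate those ratios look.

Fragmenting each precursor twice, by CID at 25% for sequence and HCD at 80% for reporters, roughly doubles the number quantified. It costs about 30% of identifications. A dose curve needs a value at every dose, so she should accept that cost and switch to the paired scans.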